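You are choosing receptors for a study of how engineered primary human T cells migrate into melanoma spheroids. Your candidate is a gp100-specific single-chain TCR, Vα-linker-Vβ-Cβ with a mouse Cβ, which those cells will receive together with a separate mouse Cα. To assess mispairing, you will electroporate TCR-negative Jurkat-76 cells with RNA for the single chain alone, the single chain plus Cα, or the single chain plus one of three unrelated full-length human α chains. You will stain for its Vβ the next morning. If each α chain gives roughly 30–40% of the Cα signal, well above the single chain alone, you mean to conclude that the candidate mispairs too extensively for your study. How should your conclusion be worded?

Your single-chain-only control makes the basic observation fairly secure. If Vβ reaches the surface much more readily with a human α chain present, that chain is very probably supplying the missing constant domain and allowing assembly with CD3. Residual Jurkat-76 chains would also contribute to your baseline, and similar results with three α chains argue against one peculiar variable domain. Differences in RNA delivery or epitope exposure could shift the percentages, but are unlikely to create the whole effect.

The weaker step is treating 30–40% as the amount of mispairing in your engineered cells. In each test sample, the human α is the single chain's only available partner, and the single chain is the only one available to that α. Your primary cells will contain mouse Cα competing for the single chain, and an endogenous β competing for the human α. Mouse constant domains tend to pair preferentially and compete well for CD3. A partner that gives substantial rescue when unopposed could therefore account for very little of the receptor in those cells.

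You could argue that endogenous α is made continuously, and that cells with little Cα would resemble your test. That keeps mispairing a real risk, but its size depends on relative supply and pairing preference, neither of which these separate samples measure. Nor would adding Cα and repeating the Vβ stain settle it, because that stain counts both correct and mispaired receptors. You need a readout that identifies the partner.

Write: “Without mouse Cα or a competing β chain, three human α chains supported surface expression at 30–40% of the Cα level, indicating a capacity to mispair. The extent in primary T cells receiving Cα remains undetermined.” I am confident this result alone does not justify rejection. Keep the candidate, and measure human α association with the surface single chain by co-immunoprecipitation in primary cells receiving both components.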